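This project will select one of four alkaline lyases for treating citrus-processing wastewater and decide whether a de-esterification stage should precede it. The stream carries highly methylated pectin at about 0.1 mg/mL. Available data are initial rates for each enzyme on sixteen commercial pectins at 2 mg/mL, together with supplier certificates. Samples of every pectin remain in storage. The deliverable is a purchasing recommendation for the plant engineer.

A ranking taken straight from these rates could select an enzyme that excels only on short chains or concentrated pectin, and could misjudge the need for pretreatment. Chain length can explain more activity than degree of methylation (DM). Methylation also tends to shift Km more than Vmax, so differences hidden at 2 mg/mL may dominate in the stream.

We will first measure each pectin's DM from saponified methanol and galacturonic acid (GalA), its acetylation (DA), and its number-average molecular weight (Mn) by size-exclusion chromatography. Because size dependence varies, each enzyme will receive its own fit, using predictors scaled to zero mean and unit standard deviation:

rate = b0 + b1·zDM + b2·zDM² + b3·zMn + b4·zGalA + b5·zDA

We will treat the fit as inconclusive if DM and Mn correlate strongly or omitting one pectin changes the conclusion.

We will then fit Michaelis–Menten curves over 0.01–2 mg/mL on comparably long pectins near 0, 55 and 80% DM. Enzymes will be ranked at 0.1 mg/mL on the pectin closest to the stream's DM. Pretreatment will be considered only if lower DM improves rates at that concentration with size controlled.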